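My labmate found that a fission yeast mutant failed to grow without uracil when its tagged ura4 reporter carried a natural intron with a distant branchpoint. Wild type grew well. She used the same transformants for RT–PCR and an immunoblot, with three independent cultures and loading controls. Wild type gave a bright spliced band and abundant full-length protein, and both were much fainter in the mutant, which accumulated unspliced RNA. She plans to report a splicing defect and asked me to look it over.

Look at the wild-type lanes first. Reusing a reporter from plate selection causes trouble when wild type splices enough to grow but too little to give a band, leaving both strains near the detection limit. Here, wild type gives plentiful spliced RNA and protein, so there is ample room to see a decrease, whatever the branchpoint distance. Her single construct suits all three assays, and no further reporters are needed. She should quantify the bands across her replicates and report, as planned, that the mutant splices this intron less efficiently.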